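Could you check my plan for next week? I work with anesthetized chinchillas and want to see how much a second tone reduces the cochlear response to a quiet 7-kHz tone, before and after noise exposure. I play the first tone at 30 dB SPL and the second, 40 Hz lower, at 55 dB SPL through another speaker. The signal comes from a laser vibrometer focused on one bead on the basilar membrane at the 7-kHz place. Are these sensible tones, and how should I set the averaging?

Your tones are sensible, so keep them. Closely spaced tones cause trouble when a round-window electrode sums currents from a long stretch of hair cells. The second tone then acts on the first tone's traveling-wave peak, where phase rotates so quickly that neighboring contributions largely cancel. Your bead reports motion at one point, so that summation never happens. A second tone near 7 kHz acts on the region you want.

1. Confirm the bead's best frequency with a quiet sweep.
2. Interleave recordings of the 7-kHz tone alone and with the second tone. Use an analysis window containing whole cycles of both, such as 100 ms.
3. Extract amplitude and phase at 7 kHz. Report suppression as 20 log10(amplitude alone / amplitude with the second tone).
4. Start with your usual averaging, and repeat the recording to confirm that the suppressed response clears the noise.
5. Repeat after exposure with the same bead and calibrated sound levels.

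If exposure reduces local amplification, expect a smaller response to the quiet tone and less suppression.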